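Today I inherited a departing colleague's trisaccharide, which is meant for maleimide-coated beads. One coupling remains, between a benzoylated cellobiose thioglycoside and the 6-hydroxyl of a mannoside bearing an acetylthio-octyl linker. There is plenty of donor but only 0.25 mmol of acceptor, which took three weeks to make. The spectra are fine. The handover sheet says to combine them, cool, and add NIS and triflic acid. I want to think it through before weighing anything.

The acetylthio group is what matters here. It is a thioester, and I would be exposing it to a promoter selected for attacking sulfur. Its distance from the hydroxyl offers no protection. Following the sheet could cost me the acceptor for a trace of product, and simply substituting p-TolSCl/AgOTf could do the same. I need the donor to exhaust the promoter before the acceptor goes in, which can lift the yield to the region of 70%.

Attack on the linker is a likely explanation rather than an established one, and not every linker need fail. I will therefore begin with a pilot.

1. I will stir 0.050 mmol of donor, alone, in 0.5 mL of dry dichloromethane with activated 4 Å sieves for 30 minutes, then cool it to −78 °C.
2. I will deliver 0.15 mmol of AgOTf in 1:1 ether/dichloromethane straight into the liquid and wait five minutes.
3. I will microsyringe in 0.050 mmol of p-TolSCl and no more, because leftovers could reach the linker. The color should fade in seconds.
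4. I will check that TLC shows no donor, which normally takes under ten minutes. If donor or color lingers, the acceptor stays in its vial while I check the reagents.
5. Only after that will I trickle 0.045 mmol of acceptor in dichloromethane down the cold wall.
6. I will warm to −20 °C over an hour, quench with diisopropylethylamine when the acceptor is gone, and filter through Celite.

A vanished acceptor could also mean a destroyed one, so I want the product mass and the S-acetyl signals near 2.3 ppm (proton) and 195 ppm (carbon). The isolated yield will decide whether I commit the rest. If the activated donor cannot survive the wait, I will turn to an imidate or install the sulfur after coupling.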